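Seeing a lamp-lit brain slice fade quickly, a hasty reader would decide that its voltage indicator, Archon1, bleaches easily. Yet lamps excite Archon1 weakly, and the recording includes everything that glows, so the fading possibly belongs to the tissue itself. In general, a changing background can pass for a changing reporter.

**Exercise**

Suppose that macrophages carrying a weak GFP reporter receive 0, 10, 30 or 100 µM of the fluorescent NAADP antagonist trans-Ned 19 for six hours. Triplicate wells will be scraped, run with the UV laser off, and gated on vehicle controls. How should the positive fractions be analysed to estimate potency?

**Solution**

The reporter again has a luminous companion. GFP corresponds to Archon1, the drug to the tissue, and dose to time. This background would rise, however, lifting negative cells over the gate, so a fitted curve might describe drug loading. And since it depends on dose, one unlabelled sample cannot represent it.

Trans-Ned 19 can reach the GFP detector with the UV laser off. Whether it does in these macrophages needs checking before any fitting. Treat reporter-free macrophages identically at every concentration, and gate each dose at the 99.5th percentile of its own negatives. As a cross-check, find the fraction f of treated negatives crossing the vehicle gate: (observed − f)/(1 − f) should roughly agree. Fit the curve to the dose-matched fractions.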